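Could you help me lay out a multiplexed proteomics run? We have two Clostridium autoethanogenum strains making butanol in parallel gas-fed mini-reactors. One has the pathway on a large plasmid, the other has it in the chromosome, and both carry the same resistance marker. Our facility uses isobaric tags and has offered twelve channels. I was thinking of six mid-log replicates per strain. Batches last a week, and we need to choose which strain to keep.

These data arise when peptides from each harvest are labeled, pooled and measured together, so each channel reports relative abundance at the moment its cells were collected. Twelve mid-log channels would describe just one early moment very precisely. Your strains could match then and diverge later, because plasmid expression can wane despite antibiotic.

I would proceed as follows.

1. Track density, pH and butanol in a pilot to locate each plateau.
2. Run three reactors per strain with identical antibiotic dosing and pH control, keeping the gas on.
3. Give six channels to early exponential samples and six to samples taken as each culture enters stationary phase. If you lose channels, protect the later set.
4. Normalize for total protein loading, and compare the strains enzyme by enzyme at the late harvest.
5. Divide each enzyme's late signal by its early signal. Ratios clearly below one indicate fading and justify checking for plasmid loss or deletions.

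Late abundance is not a proven predictor of output, so let the final butanol titers settle any conflict.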